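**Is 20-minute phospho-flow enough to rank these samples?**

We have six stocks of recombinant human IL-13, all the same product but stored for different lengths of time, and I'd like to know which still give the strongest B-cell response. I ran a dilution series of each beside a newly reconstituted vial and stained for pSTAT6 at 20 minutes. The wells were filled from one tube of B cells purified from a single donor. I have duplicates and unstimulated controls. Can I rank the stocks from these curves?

Yes, you can. Early pSTAT6 becomes a questionable guide when you rank different people by functional response. People vary in a truncated IL-13Rα1 isoform that supports phosphorylation while inhibiting later gene induction. Your wells all came from one suspension, so every stock met the same mixture of receptors. That source of variation is absent, and the usual potency analysis applies.

1. Gate single B cells identically in every well, excluding dead cells if you included a fixable viability dye. Export the median pSTAT6 fluorescence.

2. Subtract the average of the unstimulated wells' medians. Check that duplicates agree and that the new vial produces a clear rise with dose.

3. Plot the corrected signal against the logarithm of nominal concentration, and fit a four-parameter logistic curve for each stock. You need points on both plateaus and several along the slope. Avoid comparing only the highest dose, where saturation can hide lost activity.

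4. Check that the curves have similar slopes and plateaus. If they do, refit with those parameters shared and obtain each EC50. If a stock never levels off, extend its concentration range before assigning it a number.

5. Calculate relative potency as the EC50 of the new vial divided by the EC50 of the stored stock. A stock that needs twice the concentration to give the same signal has half the potency.

6. Order the stocks by that ratio and report confidence intervals. Treat differences within the assay's scatter as ties.

7. Repeat with independently prepared dilutions, again using one cell suspension for the whole run and including the reference. Keep the interval from stimulation to fixation equal across wells, and change the plate positions.

Then replace any stock that reproducibly falls below your lab's acceptance limit. You don't need an overnight functional assay to make this decision.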